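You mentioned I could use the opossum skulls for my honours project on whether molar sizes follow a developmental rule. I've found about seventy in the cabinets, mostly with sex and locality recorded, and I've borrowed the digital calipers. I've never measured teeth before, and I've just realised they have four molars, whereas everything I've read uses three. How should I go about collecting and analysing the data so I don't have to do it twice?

Measure all four lower molars, and do a small pilot first. The rule, the inhibitory cascade, predicts that the middle tooth of three is the average of its neighbours, so four molars give you two tests: m1 to m3, and m2 to m4.

Start by sorting the skulls by species and eruption stage. Opossum molars erupt late, so use animals with m4 fully in for the main analysis. In youngsters, the deciduous third premolar looks like a molar, so keep a labelled diagram handy and have someone check your first few identifications.

For each tooth, record maximum crown length and the widths of the front and back halves (trigonid and talonid) to 0.01 mm. Use the left side, substituting the right if it's damaged. Give each tooth a spreadsheet row with specimen number, species, sex, locality, side, position and wear, leaving broken or badly worn dimensions blank. Photograph each tooth row with a scale and its label, which will save most return trips.

For the pilot, practise on a few jaws, then measure ten twice on different days without seeing your first numbers. Aim for agreement within about 2 to 3%. If you can't get there, or the teeth are only a couple of millimetres long, measure from microscope photographs. Take those ten through the whole analysis before doing the rest.

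Calculate area as length times the greater width, and plot it against tooth position for each species. Then, for each animal, divide m2 by the average of m1 and m3, and m3 by the average of m2 and m4. The rule predicts 1 for both, so report the means with 95% confidence intervals, and check whether sex or locality matters. Decide beforehand what counts as close, say within 5%. Also plot m3/m1 against m2/m1 for comparison with published work. If one triplet fits and the other doesn't, that is a good honours result too.

Run the same analysis on length alone, using the same animals, and report the direction of any departure for each measure, since neither is established as better. They may agree in opossums, but if width and length change differently along the row, a tooth can be larger than predicted by one measure and smaller by the other. If so, look at your width ratios before suggesting a developmental cause.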